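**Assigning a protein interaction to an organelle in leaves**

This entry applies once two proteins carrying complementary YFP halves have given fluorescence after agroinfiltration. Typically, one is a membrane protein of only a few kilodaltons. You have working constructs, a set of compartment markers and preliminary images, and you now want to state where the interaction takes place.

1. Combine each of the two reciprocal pairings with every marker. This matters most, because either YFP half can mask targeting, and two bright pairings may label different organelles. Include negative and single-fluorophore controls to reveal background and bleed-through.
2. Mix strains equally to OD600 0.3 overall, image live after three days, then titrate. Abundance alone can change location.
3. Score pairings separately in three experiments, since averaging hides differences. Use Pearson, thresholded Manders and Costes tests on roughly ten regions, and film puncta to exclude passing contact.
4. Retag the small protein at its opposite end, because exchanging halves leaves the same terminus covered. Check unexplained signal with ER and Golgi markers.
5. Express each protein alone with a complete fluorophore. Partner-dependent sites may reflect recruitment or irreversible trapping.
6. Report all conflicting patterns. Mutate the suspected signal with the tag at the other end, since loss of the same compartment supports masking.

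The evidence behind these precautions is narrow, so check your own case against untagged protein where possible.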